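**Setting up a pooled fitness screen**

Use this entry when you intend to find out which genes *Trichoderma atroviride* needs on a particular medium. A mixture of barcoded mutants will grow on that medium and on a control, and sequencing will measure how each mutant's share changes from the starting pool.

1. Try both media in triplicate, in broth and on agar. Broth alone is risky because its mycelium gives replicate correlations around 0.1 against the starting pool, whereas plate conidia give around 0.6.
2. Use one spore pool and identical starting-sample preparation to keep the comparison fair.
3. Sequence mycelium at 48 hours and new conidia after 84 hours at 28 °C, which allows sporulation.
4. Compare correlation, scatter and known-mutant depletion using test-versus-control scores, because agar's unexplained lead might diminish there.
5. Screen spore to spore if plates still clearly outperform broth.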